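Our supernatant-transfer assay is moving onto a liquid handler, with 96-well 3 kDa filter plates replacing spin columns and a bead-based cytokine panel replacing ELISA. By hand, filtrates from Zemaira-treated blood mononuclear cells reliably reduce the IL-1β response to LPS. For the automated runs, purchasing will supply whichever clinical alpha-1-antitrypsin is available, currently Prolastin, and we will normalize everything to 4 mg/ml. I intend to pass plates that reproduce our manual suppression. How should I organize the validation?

Fix the protein lot first, or you may fail a perfectly good robot. Equal protein concentrations do not supply equal amounts of free Cys232 thiol, and suppression follows that thiol. Zemaira is rich in it owing to a reducing purification step. Expect essentially no assay window from thiol-poor Prolastin. Potency in ATP-triggered assays cannot qualify a substitute, since the order there is reversed.

Screen every incoming lot after buffer exchange with a fluorescent thiol probe. Thiols per molecule equal blank-corrected thiol concentration divided by protein concentration, about 77 µM in your case. Benchmark against material that works manually, because supporting data are sparse and no pass mark is established.

Split each donor's cells between manual and automated workflows using one thiol-rich lot. Treat for 30 minutes without serum, filter, read thiols promptly, and stimulate fresh cells in the filtrates with 1 µg/ml LPS for six hours. Carry untreated-cell, oxidized-protein and cell-free protein filtrates as negative controls.

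Set acceptance limits from that pilot using secreted IL-1β alone. TNF, IL-6 and IL-8 are not expected to move.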